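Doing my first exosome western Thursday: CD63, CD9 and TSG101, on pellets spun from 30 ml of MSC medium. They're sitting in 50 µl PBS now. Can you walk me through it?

Plan on two kinds of sample: non-reduced for CD63 and CD9, because many antibodies against them need intact disulfides, and reduced for TSG101. Before Thursday, check your datasheets and find sample buffer without DTT or mercaptoethanol.

1. Keep the pellets at 4 °C if Thursday is only a day or two away, otherwise freeze once at −80 °C.

2. Add 5.5 µl of 10× RIPA with protease inhibitors and leave on ice for 20 minutes. Use 3 µl, diluted, for a micro BCA. MSC yields are often just a few micrograms, so if it reads low, load equal volumes.

3. Add 17 µl of 4× non-reducing sample buffer and split into three portions of about 23 µl. Add DTT to 50 mM to the TSG101 portion only. Heat all three at 70 °C for 10 minutes.

4. Run three sets on a 12% or 4 to 20% gel, each with a ladder and 10 to 20 µg of identically treated MSC lysate as a positive control. Leave an empty lane or two beside the reduced set, because DTT diffuses.

5. Transfer to methanol-activated 0.2 µm PVDF at 100 V for an hour, cold. Stain with Ponceau and cut the sets apart. Faint exosome lanes are normal.

6. Block for an hour in 5% milk in TBST, then add primaries overnight at 4 °C, typically at 1:1000. Wash three times, give an hour in HRP secondary, wash again and develop with sensitive ECL.

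Expect CD9 at 22 to 25 kDa, TSG101 near 45 kDa, and CD63 as a glycosylated smear from about 30 to 60 kDa. Reprobe the reduced strip for calnexin, which should be strong in cells and weak or absent in pellets. If your medium contained serum or platelet lysate, include a pellet from unconditioned medium, since both bring their own vesicles.

If only the cell lysate lights up, you probably need more material, so start from 100 ml or more next time.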